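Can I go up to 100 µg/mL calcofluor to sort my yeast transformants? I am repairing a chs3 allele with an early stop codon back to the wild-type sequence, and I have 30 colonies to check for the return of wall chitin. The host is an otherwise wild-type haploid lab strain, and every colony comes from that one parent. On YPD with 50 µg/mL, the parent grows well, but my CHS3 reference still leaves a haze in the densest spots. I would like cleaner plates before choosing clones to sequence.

Yes, pour YPD with 100 µg/mL and spot the stop-codon parent and your CHS3 reference on every plate. Those two strains define the only outcomes you expect.

Raising the dose causes trouble when you are looking for a small gain in chitin among strains with different trafficking mutations, such as chs6Δ double mutants. YPD at 50 µg/mL can hide a weak suppressor, while 100 µg/mL can inhibit a mutant that has gained no chitin. That job calls for synthetic complete medium buffered to pH 7.0 with about 50 µg/mL. Your colonies, however, share one host with normal trafficking, and they have either dead or fully functional Chs3p. The difference is large, and there is no second mutation to confuse it.

1. Cool sterile YPD agar to about 55°C and add 10 mL per liter of a sterile 10 mg/mL stock of Fluorescent Brightener 28. Store the plates in the dark.
2. Pour dye-free plates from the same batch of medium.
3. Streak each transformant to single colonies, so that you are not testing a mixture of repaired and unrepaired cells.
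4. Grow the clones and both controls, adjust them to the same density, and spot tenfold dilutions on both kinds of plate.
5. Incubate at 30°C and score on days two and three. Check first that the parent grows on the dye and that the reference is strongly inhibited.
6. Pick clones that grow normally without dye and fail with it, as the reference does. Recover them from the dye-free plate and sequence across the repaired site.

Clones that grow like the parent still lack Chs3p function. A little residual growth in the heaviest spot is common when many cells are piled together, so make your calls from the more dilute spots. You do not need a different medium or a chitin assay to choose these clones.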